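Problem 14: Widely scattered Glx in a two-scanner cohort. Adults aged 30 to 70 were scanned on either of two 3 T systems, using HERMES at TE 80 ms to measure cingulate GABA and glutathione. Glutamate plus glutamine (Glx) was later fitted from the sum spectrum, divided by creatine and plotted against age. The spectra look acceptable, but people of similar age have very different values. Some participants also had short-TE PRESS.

Likely cause: Although the sum uses every transient without subtraction, its Glx usually varies more between adults than Glx from the GABA difference spectrum, and it can track linewidth.

Diagnosis: Fit both spectra with ages hidden. For each scanner, calculate each estimate's coefficient of variation (SD/mean) and its correlation with linewidth. Expect roughly 20–25% variation for the cingulate sum and 10–17% for the difference spectrum. Extra spread in the same people suggests noise. Laboratories report mixed results, so confirm this ordering on both systems.

Remedy: Make same-voxel short-TE PRESS the primary measure. Where it is missing, run a separate exploratory analysis of difference-spectrum Glx, inspect frequency drift, and adjust for linewidth and scanner. Keep the sum as a sensitivity analysis, and never pool the estimates.

Do not fill gaps with a conversion factor. Neither HERMES estimate reliably orders people as PRESS does, and multiplication leaves their order untouched. Substitution requires a consistency intraclass correlation above about 0.75 in your paired scans.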